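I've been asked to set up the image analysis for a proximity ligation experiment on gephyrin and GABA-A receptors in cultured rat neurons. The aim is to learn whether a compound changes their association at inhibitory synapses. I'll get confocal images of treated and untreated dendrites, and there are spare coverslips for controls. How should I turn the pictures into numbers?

Ordinarily I'd count puncta, but these proteins cluster, and unresolved neighbours score as one. With STIM1–Orai1 in cultured cells, stimulation can enlarge puncta without detectably raising their number, though labs' results differ. Here that's only a risk, so I'll test it. Alongside single-antibody controls, I'll stain conditions with known low and high association, ideally in three cultures. From unsaturated images I'll extract number, intensity and mean area (total punctum area over number). I'll report all three, committing beforehand to whichever separates low from high most reproducibly as my main measure.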